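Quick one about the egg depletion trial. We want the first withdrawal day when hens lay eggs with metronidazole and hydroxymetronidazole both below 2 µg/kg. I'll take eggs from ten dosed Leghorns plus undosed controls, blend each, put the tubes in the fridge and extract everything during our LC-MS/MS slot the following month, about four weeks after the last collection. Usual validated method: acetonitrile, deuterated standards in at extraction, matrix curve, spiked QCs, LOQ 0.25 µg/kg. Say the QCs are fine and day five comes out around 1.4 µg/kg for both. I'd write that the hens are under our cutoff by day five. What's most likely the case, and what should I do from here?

The measurement itself looks sound, since 1.4 µg/kg is well above your LOQ, and deuterated standards with a matrix curve should handle recovery and ion suppression. But those standards go in at extraction, and freshly spiked QCs share only that last part of the sample's history. They tell you what was in the tube on analysis day.

So what happens in the tube over four weeks or more? An intact egg keeps well because the shell excludes microbes and the white restrains them. Blending can introduce shell and equipment organisms, and mixes the white with iron-rich yolk, weakening that defence. Cold-tolerant bacteria can then grow in the fridge, use up the oxygen and make the mixture reducing. Both your analytes carry a nitro group that bacteria can reduce, particularly when oxygen is low, and residues this small won't inhibit them. The products would be invisible to your transitions.

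Light degradation should be minor in a closed fridge, and stability in clean solution says little about spoiling egg. The undosed controls cannot reveal a loss either. Nor would I trust a single correction factor, because contamination will vary between tubes and the earliest eggs will have waited longest. A loss of just 30 percent would turn a true 2.0 into your 1.4.

I can't predict the size of the loss, but I think that result would probably underestimate the residue at laying, so day five could well be too early. Blend and freeze aliquots on the day of collection, at minus 20 °C or colder, and thaw just before extraction. Alongside them, freeze blank egg spiked with both analytes near 2 µg/kg, and compare it with fresh spikes during your slot. If the eggs have already spent the month refrigerated, treat their values as lower bounds and repeat the dosing and collection before naming a withdrawal day.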